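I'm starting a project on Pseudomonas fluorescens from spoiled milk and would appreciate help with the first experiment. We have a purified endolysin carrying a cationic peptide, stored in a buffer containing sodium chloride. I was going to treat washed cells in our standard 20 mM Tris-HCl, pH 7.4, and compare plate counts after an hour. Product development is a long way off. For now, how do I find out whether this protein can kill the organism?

Above all, test more than one buffer and pH. The fusion ENDO-1252/KL9P shows no killing of one *Salmonella* Enteritidis strain in your standard buffer, yet kills it in HEPES at pH 7.4 and Tris at pH 8.0. This is not established for other fusions or for *Pseudomonas*, but you should check for it before accepting a negative.

1. Make 20 mM Tris-HCl and 20 mM HEPES, each at pH 7.4 and 8.0, setting the pH at the assay temperature. With spare protein, include pH 9.0 and distilled water.
2. Suspend washed cells in each at about a million CFU/mL.
3. Add 20 µM enzyme throughout, from a stock concentrated enough to bring in little salt. Give a parallel tube of each suspension an equal volume of enzyme-free storage buffer.
4. Plate at 0, 3, 6 and 12 hours, as an hour may be too soon. The *Salmonella* procedure uses 37°C, but many *P. fluorescens* strains tolerate that poorly, so use your isolate's normal growth temperature.
5. Calculate log10(control count/treated count) for each condition and time. Set aside any condition where the control also dies.
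6. Repeat positives with independent cultures.
7. In a working condition, try 2.5, 5, 10, 20 and 40 µM for 6 hours. More enzyme does not always give more killing.

Why would the buffer matter? The explanation is unsettled. The buffer compound might affect the protein's shape or stability, and a higher pH might make the outer membrane more attractive to the peptide. Another possibility is that buffer cations weaken the peptide's binding to the membrane. A difference among your tubes would show that conditions matter without identifying the reason, and the plan is the same whichever explanation holds.

If everything stays negative, shelve the protein and report the conditions. If it kills reproducibly anywhere, keep it and test it next in the formulation you would use in the dairy.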